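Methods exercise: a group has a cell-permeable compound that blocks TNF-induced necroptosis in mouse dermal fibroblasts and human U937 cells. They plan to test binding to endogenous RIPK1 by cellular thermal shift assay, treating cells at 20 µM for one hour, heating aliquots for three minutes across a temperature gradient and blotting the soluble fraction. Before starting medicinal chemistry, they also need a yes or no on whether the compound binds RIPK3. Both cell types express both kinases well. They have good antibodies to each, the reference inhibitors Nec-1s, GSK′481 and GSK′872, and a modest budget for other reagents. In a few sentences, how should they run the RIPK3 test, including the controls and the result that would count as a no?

The convenient route is to reprobe the RIPK1 thermal shift blots for RIPK3, since the cells, antibodies and GSK′872 are already available. But this group needs a negative they can trust before spending money on chemistry.

Abundance and detection don't worry me, given good expression and good antibodies. Permeability is established, and an hour at 20 µM is a reasonable exposure. GSK′481 strongly prefers human RIPK1 to mouse, but that only affects which control belongs with which cells in the RIPK1 experiment.

What troubles me is the meaning of an unchanged melting curve. A thermal shift reveals binding when the ligand stabilizes the part of the protein whose unfolding drives it out of solution. Full-length RIPK3 associates with chaperones and can assemble through its RHIM region, so its solubility need not follow the stability of its kinase domain. A real binder could leave the curve flat.

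Would GSK′872 rescue the interpretation? If it failed to shift RIPK3, the assay would be uninformative. If it succeeded, I would know that one potent ligand shifts the protein, but a weaker ligand or another binding mode might not. Protection from necroptosis can't settle this either, because inhibiting either kinase would produce it.

I therefore want a measurement in which a missing signal puts a limit on affinity. Displacement of an active-site probe does that, and outsourcing a few curves should fit a modest budget. It could miss a remote site, but the ATP site and adjoining pocket are the likeliest places for a suspected RIPK1 inhibitor to cross-react.

I would keep the thermal shift for RIPK1 and order a competition binding assay on recombinant human RIPK3, as a replicated dose series to 30 µM against matched DMSO. I would include GSK′872 and Nec-1s as positive and negative controls, and confirm that the compound stays dissolved at the top dose. A no is less than about 25% displacement throughout, with GSK′872 giving nanomolar affinity and Nec-1s inactive. I would be confident that this excludes meaningful binding at the human kinase pocket, though not everywhere on the protein.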